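How many things does a selective tool change? The mutation R509H, intended to stop the kinase BRAF from pairing, also weakens its binding to certain inhibitors. A lost drug response may therefore be blamed on failed pairing when less drug was bound.

Similarly, PF-4708671 blocks the kinase S6K1 but also increases that enzyme's own phosphorylation, possibly depleting a form with a non-catalytic job. Its effects cannot simply be assigned to lost catalysis. Each tool does more than its label says.

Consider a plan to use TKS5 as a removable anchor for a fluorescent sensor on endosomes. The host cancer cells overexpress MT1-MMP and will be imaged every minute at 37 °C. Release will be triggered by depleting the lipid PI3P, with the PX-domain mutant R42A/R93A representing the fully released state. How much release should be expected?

A mutant is standing in for the loss of one input, which overstates that input whenever another is damaged too. As R509H disturbs drug binding, R42A/R93A disturbs association with MT1-MMP. Lipid depletion should therefore release much less sensor than the diffuse mutant suggests.

The double mutant combines separable defects. R42A removes detectable phosphoinositide binding but leaves association and most recruitment, while R93A leaves most lipid binding but removes both of those. Before building the anchor, check each single mutant for lipid binding and MT1-MMP co-immunoprecipitation. Forecast release from R42A, and test that forecast on wild type with 6 µM SAR405 for 15 minutes.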